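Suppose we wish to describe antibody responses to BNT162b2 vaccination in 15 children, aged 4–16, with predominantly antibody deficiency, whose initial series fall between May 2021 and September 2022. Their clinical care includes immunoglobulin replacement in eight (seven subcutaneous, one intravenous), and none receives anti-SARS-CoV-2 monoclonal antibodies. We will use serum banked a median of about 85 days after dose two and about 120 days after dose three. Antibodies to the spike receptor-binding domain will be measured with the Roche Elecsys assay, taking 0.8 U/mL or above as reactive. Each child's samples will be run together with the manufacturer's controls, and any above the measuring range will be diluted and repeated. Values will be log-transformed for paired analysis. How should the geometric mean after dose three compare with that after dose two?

The Elecsys assay measures total antibody to the receptor-binding domain and favours higher-affinity antibody. A third dose recalls memory B cells and increases both the amount and the affinity of that antibody. Most children with predominantly antibody deficiency retain some ability to respond, although those lacking B cells are an exception. Diluting high samples prevents the assay ceiling from hiding a rise.

The assay cannot distinguish a child's antibody from donor antibody in replacement immunoglobulin. Products contained increasing amounts of anti-spike antibody over this period, so later samples could receive a larger passive contribution. However, products lag plasma donation by many months and are heavily diluted in the recipient. As a rough estimate, the contribution would range from negligible to hundreds of U/mL, possibly more with late lots, whereas boosted responders commonly reach thousands to tens of thousands. Passive antibody could readily make a non-responder reactive at 0.8 U/mL and could enlarge the mean fold rise, but it is unlikely to explain most of the antibody in responders. Seven children also receive no replacement at all.

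The later sampling after dose three allows about 35 more days of waning. To cancel a several-fold boost, levels would need to halve every two to three weeks, much faster than expected three to four months after vaccination on this assay. Any intervening Omicron infection would push the later values further upwards.

The geometric mean should therefore be clearly higher after dose three, probably by several-fold, with most paired values rising and a few poor responders remaining low. Boosting is the likeliest main cause. Showing the children with and without replacement separately will aid interpretation, and low-level reactivity in a recipient should not be taken alone as proof of that child's own response.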